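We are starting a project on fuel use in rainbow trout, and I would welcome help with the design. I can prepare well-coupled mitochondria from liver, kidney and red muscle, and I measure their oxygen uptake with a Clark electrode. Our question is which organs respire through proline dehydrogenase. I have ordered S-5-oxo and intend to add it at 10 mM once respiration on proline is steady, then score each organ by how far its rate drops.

Order tetrahydro-2-furoic acid (THFA) too, and make it your first inhibitor. In mice, 10 mM S-5-oxo slows proline respiration in liver mitochondria yet leaves kidney essentially untouched, while THFA inhibits both. Your scores could thus reflect drug sensitivity and miss an organ that uses the enzyme. The mouse evidence is limited and may not transfer to trout, so check each organ as follows.

1. Supply only 5 mM proline and 2 mM ADP, and titrate THFA through 2, 5 and 10 mM. Run S-5-oxo in another chamber, with mouse liver as its positive control.
2. Check the enzyme at matching inhibitor doses. Incubate 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C.
3. Add half a volume of 10% trichloroacetic acid and a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. After 30 minutes, read at 440 nm against a proline-free blank. Product in mM is absorbance / (2.58 × path length in cm).

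Score an organ as positive when THFA lowers both respiration and product formation, whatever S-5-oxo does.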